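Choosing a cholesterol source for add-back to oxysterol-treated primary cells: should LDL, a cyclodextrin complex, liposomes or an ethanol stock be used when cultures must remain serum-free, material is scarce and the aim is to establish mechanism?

I'd use fresh, purified LDL at 25 to 50 µg protein/mL, which delivers cholesterol physiologically without serum. Oxysterols lower LDLR, however, so a failed rescue is inconclusive. My alternatives, in order, would be these:

1. Cholesterol-cyclodextrin suits cells with poor LDL uptake, but can fake a rescue by sequestering oxysterol. Load with 10 to 20 µg/mL actual cholesterol for an hour, then wash before treating.
2. An ethanol stock avoids carriers, but precipitates and delivers poorly.
3. Liposomes offer defined composition, but absorb oxysterol and cost cells to optimise.

Titrate on a cell line first, then run vehicle, oxysterol, cholesterol and both. Measure HMGCS1 and LDLR in all four, since soluble cholesterol can cancel their repression by 25-hydroxycholesterol. If they stay low during rescue, cholesterol probably bypasses the block. If they recover, you can't conclude that cholesterol was limiting. Even LDL can bind oxysterol, so if yours activates LXR, check that the combination still induces ABCA1 above cholesterol alone.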